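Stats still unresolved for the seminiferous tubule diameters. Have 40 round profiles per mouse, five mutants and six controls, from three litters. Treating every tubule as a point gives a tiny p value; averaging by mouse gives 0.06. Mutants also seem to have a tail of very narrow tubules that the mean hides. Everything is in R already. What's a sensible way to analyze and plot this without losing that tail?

Use the mouse as the unit of replication, and analyze the narrow tail as a separate outcome. The tiny p value comes from treating 440 correlated tubules as independent, so 0.06 is the more honest result.

1. Model diameter with lmerTest, using lmer(diameter ~ genotype + litter + (1 | mouse), data = d), with unique mouse IDs. Litter is best fixed because there are only three, and it may improve precision if each contains both genotypes. With 40 tubules per animal, expect essentially the same answer as a model of mouse means adjusted for litter. Report the difference and its 95% confidence interval.

2. Calculate the proportion of narrow tubules in each mouse. Use a biologically justified cutoff or the control 10th percentile, and settle on it before testing. With one row per mouse, fit glm(cbind(narrow, 40 - narrow) ~ genotype + litter, family = quasibinomial, data = m), which allows for variation between animals. If you'd rather avoid a cutoff, compare each mouse's 10th percentile, although that is noisy with 40 profiles.

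3. Check the result by permuting genotype labels among mice within litters. This is especially useful if controls have almost no narrow tubules, which makes the binomial model unstable.

4. Make a SuperPlot with ggplot2 and ggbeeswarm, giving each mouse its own column of faint tubule points and a large marker for its mean, grouped by genotype. Add a line at the cutoff and a second panel showing percent narrow, with one dot per mouse. Per-mouse curves from stat_ecdf() also show nicely whether the tail is shared or comes from one animal.

Because you noticed the tail in these data, label that analysis exploratory and report it alongside the mean. If it needs confirming, more mice will help most, though scoring 100 to 200 tubules each would sharpen the proportions. It's also worth revisiting the narrow profiles blind to genotype, since germ cell loss would support real atrophy, while clustering near the rete could mean you've included straight tubules.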